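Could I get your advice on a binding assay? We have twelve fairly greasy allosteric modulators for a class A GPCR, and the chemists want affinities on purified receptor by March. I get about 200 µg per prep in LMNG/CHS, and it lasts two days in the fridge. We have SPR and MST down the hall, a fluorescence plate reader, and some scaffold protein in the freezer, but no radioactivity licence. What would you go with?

I'd use SPR, since one prep covers many surfaces. Capture fresh receptor through a biotin or affinity tag to a few thousand RU, and run at 10 °C in LMNG/CHS with 2% DMSO and solvent correction. Use an unrelated membrane protein as the reference, because greasy compounds bind micelles.

Check activity with a known orthosteric ligand, then try threefold dilutions from 10 µM, with and without that ligand. Positive modulators may need agonist present. Report apparent affinities, as detergent lowers the free compound concentration.

Pilot two compounds now, and move to nanodiscs if the surface decays. If nonspecific binding dominates, measure modulation of a fluorescent orthosteric ligand's binding on the plate reader, which gives affinity provided there is cooperativity. I'd skip MST, which is easily confounded by aggregates.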